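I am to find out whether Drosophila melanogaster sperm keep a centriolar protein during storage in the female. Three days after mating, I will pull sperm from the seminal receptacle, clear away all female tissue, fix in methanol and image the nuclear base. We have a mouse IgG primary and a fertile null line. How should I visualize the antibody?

Autofluorescence from the tract is the obvious concern, but that tissue will be gone. What bothers me more is inferring retention from a spot that simply persists. A reagent that sticks to the structure itself also gives a persistent spot, whatever becomes of its target.

In mature sperm taken from males, most goat and donkey IgG secondaries tested stain the centriolar region on their own, and nobody knows why. I can only suspect that this continues after mating, but these are the same cells, and I could end up reporting retention of a protein that is lost.

So I'll order an anti-mouse VHH nanobody or chicken IgY conjugate, types that stay clean on the limited evidence available. It goes first on stored sperm with no primary, using the same incubation and exposure, and should leave the nuclear base dark. Immature testis cells can't substitute, as they can be blank even with an offending secondary. Since the primary might stick too, I'll add matched nonimmune mouse IgG and stain stored sperm from null males alongside.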